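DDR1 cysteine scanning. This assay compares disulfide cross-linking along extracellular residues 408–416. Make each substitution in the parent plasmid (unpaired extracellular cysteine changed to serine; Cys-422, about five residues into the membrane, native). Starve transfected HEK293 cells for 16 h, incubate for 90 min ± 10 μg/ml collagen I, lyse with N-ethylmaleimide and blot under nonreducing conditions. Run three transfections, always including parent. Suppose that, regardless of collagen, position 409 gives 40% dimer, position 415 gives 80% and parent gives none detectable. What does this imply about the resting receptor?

The obvious reading is that DDR1 is already dimeric without collagen, with its two stalks close together near the membrane. That would be undermined if the bonds came from native Cys-422 or formed after lysis. However, Cys-422 lies within the bilayer, where disulfides form poorly, and the parent retains it yet gives no dimer. N-ethylmaleimide caps free thiols at lysis, and the parent also argues against SDS-resistant association. The reading therefore holds. Resting receptors pair up, and collagen does not detectably change cross-linking at these sites. Position 415 meets or reacts with its partner more readily than 409, although the percentages measure accumulated cross-links rather than the fraction dimerized at any instant.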